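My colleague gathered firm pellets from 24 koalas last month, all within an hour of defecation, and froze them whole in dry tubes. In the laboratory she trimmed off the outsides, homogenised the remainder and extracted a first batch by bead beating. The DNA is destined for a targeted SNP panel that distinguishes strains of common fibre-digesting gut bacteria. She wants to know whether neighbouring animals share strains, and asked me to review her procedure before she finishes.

Her procedure suits the question, and she should continue.

Freezing pellets whole causes trouble when the genotype wanted is the koala's own. Host cells form a sparse coating, and shaving it from a frozen pellet can leave most loci uncalled. Such projects should shake the fresh pellet in lysis buffer and freeze the wash. Her panel, however, targets gut bacteria. These are abundant throughout the pellet, so prompt freezing and bulk extraction are appropriate. A surface wash would sample less of that material and could give more weight to microbes picked up from the ground.

She can finish as follows.

1. Keep the remaining pellets frozen, preferably at −80°C, and avoid repeated thawing.
2. Spread animals from different locations across extraction batches, so that a batch effect cannot resemble sharing between neighbours.
3. Trim each pellet with a fresh sterile blade to remove adhering soil, then homogenise the interior.
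4. Weigh out the same mass for every sample, within the kit's limit, and use the same bead-beating settings as before.
5. Complete the extraction, including inhibitor removal. Carry a blank through each batch, and extract a second pellet from several animals.
6. Quantify the DNA and run the panel with the blanks and replicates included.
7. Examine read depth and uncalled loci for each bacterial species in each sample. Treat a species with too few reads as unresolved, since it may simply be scarce. Retain allele frequencies, because one koala can carry several strains.
8. Compare animals at loci well covered in both, using replicate pellets to show how much profiles vary within one animal. Then ask whether neighbours are more alike than distant pairs.

Provided the controls are clean and the replicates agree, the first batch can be analysed with the rest. Nothing about her collection method calls for new samples.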